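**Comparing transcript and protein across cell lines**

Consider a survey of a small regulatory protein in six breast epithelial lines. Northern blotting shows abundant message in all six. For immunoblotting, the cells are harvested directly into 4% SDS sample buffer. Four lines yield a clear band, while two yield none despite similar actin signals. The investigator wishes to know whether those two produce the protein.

An empty lane depends on extraction as well as expression. Strong detergent does not guarantee complete recovery, and actin may dissolve readily when the target does not. High-salt solubilization should therefore be tested before synthesis or degradation is investigated.

Each culture, including a known producer, is divided into equal pellets. One receives ordinary sample buffer, and the other receives the same formulation containing 300 mM NaCl, both at about 50 µL per million cells. After identical sonication and heating, equal cell equivalents are compared on a single unsaturated blot.

A reproducible new band, verified by knockdown, establishes that the line makes some protein. Positive lines may also gain signal, so a real difference can persist as low versus high expression. All subsequent samples, including those for turnover experiments, should then be prepared with salt. If salt has no effect, the protein is described as undetectable under the conditions used.

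This practice rests on qualitative evidence for one protein. Titrating the salt and re-extracting insoluble material will help establish what a new target requires.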